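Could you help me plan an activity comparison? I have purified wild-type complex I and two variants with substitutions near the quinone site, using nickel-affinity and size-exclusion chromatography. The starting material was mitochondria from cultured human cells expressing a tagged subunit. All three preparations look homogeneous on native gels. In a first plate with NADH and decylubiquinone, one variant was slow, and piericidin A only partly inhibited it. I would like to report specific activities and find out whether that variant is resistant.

Most people would start by measuring NADH oxidation with and without piericidin A, and that is the right choice here.

That assay misleads when the source organism has an alternative NADH dehydrogenase, NDH2. In the yeast Yarrowia lipolytica, NDH2 can follow complex I through both of your columns, making inactive variants look active and resistant. Such preparations call for deamino-NADH, which NDH2 essentially does not oxidize. Your enzyme comes from human cells, and mammals lack NDH2, so you can keep using NADH.

1. Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
2. Add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM. Set up replicate wells for each preparation with and without 1 µM piericidin A, and include no-enzyme blanks.
3. Start the reaction with 200 µM NADH and fit the linear decline in A340 minus A380.
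4. Calculate activity in µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme concentration in mg/mL). Use the actual path length of the filled well.
5. Take inhibited wild type as your baseline. A variant rate that matches it and does not fall with piericidin is background.
6. If the slow variant's rate with piericidin clearly exceeds that baseline, titrate the inhibitor against both variant and wild type. A curve shifted to higher concentrations supports resistance.
7. Report complex I content separately, using 100 µM NADH and 500 µM acetylpyridine adenine dinucleotide with piericidin present. Follow A400 minus A450 (3.16 mM⁻¹ cm⁻¹). Normalize only rates that exceed background.

If the loss of activity holds up, seek spectroscopic or structural support before calling the residue catalytic, because an assembled enzyme can still have a defective N2 iron–sulfur cluster.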